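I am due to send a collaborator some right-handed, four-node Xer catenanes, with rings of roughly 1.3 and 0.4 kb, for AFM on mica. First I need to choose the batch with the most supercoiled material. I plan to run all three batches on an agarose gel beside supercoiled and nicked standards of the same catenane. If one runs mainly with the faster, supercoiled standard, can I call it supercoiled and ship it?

Your assignment comes from a gel with matching standards, so the DNA is never adsorbed to a surface during the measurement. These catenanes can mislead when their state is judged from shape after Mg²⁺ deposition on mica, where supercoiled molecules can look more open than nicked ones. That does not affect electrophoresis, and you can read your gel normally.

1. Put similar amounts of each batch and both standards into the same loading buffer. Keep the loads light enough to give sharp bands.

2. Run them together on one agarose gel, with the standards next to the samples. Leave intercalating dye out of the gel and running buffer, because it changes the supercoiling of closed rings.

3. Use a modest voltage and continue until the standards are well separated. Stain afterwards, then take an exposure in which no band is saturated.

4. Match the sample bands to the standards. Material running with the faster standard is supercoiled, and material running with the slower one is nicked. A catenane with only one ring nicked can run between the fully supercoiled and fully nicked forms, so record any intermediate bands separately.

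5. Subtract the background and divide the supercoiled band's intensity by the total DNA signal in its lane. Dye binding differs somewhat between forms, so this fraction is approximate, but it is adequate for ranking batches on one gel.

6. Aliquot the best batch into nuclease-free buffer and enclose the annotated gel image, so that your collaborator knows its state before imaging.

You need no microscopy to make this choice. If the best batch runs mainly with the supercoiled standard, label it predominantly supercoiled and send it.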